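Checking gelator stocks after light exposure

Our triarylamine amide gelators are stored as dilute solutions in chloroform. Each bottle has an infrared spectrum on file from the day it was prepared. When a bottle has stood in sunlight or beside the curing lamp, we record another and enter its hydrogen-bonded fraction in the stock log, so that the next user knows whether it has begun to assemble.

1. Calculate 1 − A/A₀, comparing the free N–H area with that of fully dissociated neutral gelator at matching concentration and path length. This gives apparent bonding.
2. Log it as "at most". Light generates radical cations that alter several times their number of molecules, apparently through mixed-valence association, so deducting radicals is insufficient.
3. Exclude bands near 3200 and 1566 cm⁻¹ as evidence, because oxidised species absorb there. Verify positions against an irradiated aliquot, since few compounds are characterised.
4. Record light-driven assembly only when 3290 and 1655 cm⁻¹ outgrow a matched dark stock and scattering agrees, because ageing also causes assembly.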